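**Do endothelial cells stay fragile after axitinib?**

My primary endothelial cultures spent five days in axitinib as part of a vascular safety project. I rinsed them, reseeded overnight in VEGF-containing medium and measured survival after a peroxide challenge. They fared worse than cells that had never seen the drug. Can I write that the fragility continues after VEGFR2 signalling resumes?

**Best answer:** You have not yet shown that it resumed. Some kinase inhibitors leave their targets suppressed in fresh medium, although I cannot say whether axitinib does here. Measure phospho-VEGFR2 over total VEGFR2 in matched wells at challenge and readout, giving rinsed, never-treated and still-treated cells identical VEGF pulses. Other growth factors drive ERK, so blot the receptor itself. If rinsed cells match never-treated ones, your sentence holds. Otherwise, find when they first recover and repeat the challenge with and without axitinib. Meanwhile, write "one day after removal, with continued inhibition possible".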